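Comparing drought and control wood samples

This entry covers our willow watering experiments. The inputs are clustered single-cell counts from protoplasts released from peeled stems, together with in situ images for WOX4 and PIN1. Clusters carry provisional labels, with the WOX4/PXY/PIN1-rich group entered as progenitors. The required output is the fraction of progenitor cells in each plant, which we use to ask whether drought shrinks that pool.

The stems were peeled, so most initials are probably missing, and the "progenitors" may be differentiating rays.

1. Set the images aside, because rays near the cambium can give the same signal.
2. Sequence microdissected rays, vessels and fibers, because whole transcriptomes distinguish cells that share markers.
3. Label these endpoints where overall correlation and shared upregulated genes agree, so that rays are not counted as progenitors.
4. Count candidate progenitors among the remaining clusters, checking that meristem genes peak there, because experience across labs is mixed and willow may differ.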